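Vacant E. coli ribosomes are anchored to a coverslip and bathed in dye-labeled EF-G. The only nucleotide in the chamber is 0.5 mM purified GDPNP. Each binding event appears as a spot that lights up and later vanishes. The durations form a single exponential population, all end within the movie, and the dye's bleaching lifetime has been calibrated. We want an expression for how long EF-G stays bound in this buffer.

Start by counting the ways a spot can disappear. When GTP accompanies GDPNP, bound EF-G can apparently exchange analog for GTP, hydrolyze it and leave, making its lifetime depend on the nucleotide ratio. This chamber contains no GTP, so that route is closed and an ordinary fit suffices.

Dissociation and bleaching remain. They are independent, so their survival probabilities multiply:

S(t) = exp(−t/τ) × exp(−t/τbleach).

The rates therefore add, giving τ = 1/(1/τobserved − 1/τbleach). Estimate τobserved as the mean duration minus the detection threshold, substitute it, and report τ for this buffer.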